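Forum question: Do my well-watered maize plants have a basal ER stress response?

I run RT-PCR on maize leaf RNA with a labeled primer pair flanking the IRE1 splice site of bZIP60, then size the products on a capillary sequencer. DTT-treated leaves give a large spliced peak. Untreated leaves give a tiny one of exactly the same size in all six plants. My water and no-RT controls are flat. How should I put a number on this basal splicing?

Best answer: First find out whether unspliced template alone makes that peak. PCR across the bZIP60 splice site can yield a little spliced-size product, probably because of the double hairpin there. It repeats reliably, and your blanks cannot reveal it because they contain no unspliced template. This is known from Arabidopsis, so check its size in maize yourself.

Amplify replicates of maize genomic DNA, which has no spliced molecules, at roughly your samples' unspliced input. Keep the primers, polymerase, cycling and capillary run identical.

If template dilutions show that both peaks are linear, calculate f = S / (S + U) from the spliced and unspliced molar signals, and the same fraction b for genomic DNA. Percent spliced is 100 × (f − b) / (1 − b). If the unspliced peak saturates, read copies per microgram from a standard curve of in vitro transcribed spliced RNA and subtract the genomic background on that scale.

Claim splicing only above a threshold, such as the background mean plus three standard deviations. The correction barely affects your DTT leaves, but it could remove your entire basal signal.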